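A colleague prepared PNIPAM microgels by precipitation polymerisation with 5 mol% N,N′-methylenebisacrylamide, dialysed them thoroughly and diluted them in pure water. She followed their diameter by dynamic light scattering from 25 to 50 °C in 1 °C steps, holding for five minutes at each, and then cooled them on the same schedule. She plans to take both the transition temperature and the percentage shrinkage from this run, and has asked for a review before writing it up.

The usual approach is to warm in small steps and treat each reading as the equilibrium size. Its flaw is that some particles have no single hot size. Those containing uncrosslinked PNIPAM appear to break up and reorganise near 32–35 °C, ending smaller the faster they cross that range. Waiting in water does not remove the difference, so gradual warming can conceal most of their shrinkage. Such samples need a direct jump from 25 to 60 °C at a recorded rate of about 10 °C/min or more, with a separate stepped run to find the transition.

Her particles, however, were made with bisacrylamide, which is a crosslinker. Each is a covalent network that expels water on warming and takes it up again on cooling, and its chains cannot disperse to form new particles. Microgels like these generally reach an equilibrium size at each temperature. Her programme is appropriate, and she can take both quantities from it as follows.

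1. Confirm that the readings had settled by the end of each hold, so that they describe a sample at the stated temperature.
2. Inspect the distributions for a single main population, since dust or aggregates would distort the mean.
3. Plot the heating and cooling curves together, and check that the diameter returns to its starting value at 25 °C.
4. Take the transition temperature from the steepest part of the heating curve, and state that definition.
5. Check that the curve has levelled off by 50 °C, then calculate the percentage reduction as 100 × (1 − diameter at 50 °C/diameter at 25 °C). Use the same distribution weighting for both diameters.
6. Report both results with the medium, concentration, weighting, step size and hold time.

She needs no additional heating experiment and can go ahead with the analysis as planned.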